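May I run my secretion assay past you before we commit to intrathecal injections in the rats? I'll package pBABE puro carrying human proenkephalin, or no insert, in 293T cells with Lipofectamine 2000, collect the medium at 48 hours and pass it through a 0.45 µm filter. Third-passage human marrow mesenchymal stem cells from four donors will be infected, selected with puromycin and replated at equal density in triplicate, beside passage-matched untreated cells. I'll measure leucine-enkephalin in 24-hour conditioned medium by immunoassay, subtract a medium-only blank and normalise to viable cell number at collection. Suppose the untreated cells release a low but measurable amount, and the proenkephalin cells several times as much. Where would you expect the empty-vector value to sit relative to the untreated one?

My first thought is that it should sit alongside the untreated value. The empty vector supplies puromycin resistance but no enkephalin sequence, so those cells should have only their own low output.

Could infection and selection change the cells enough to shift that? They might slow growth or favour a subset of the population. But you're replating at equal density, matching passage and normalising to viable cells, which removes most of any growth difference over a 24-hour collection. To matter, the procedure would have to substantially alter endogenous proenkephalin expression or processing per cell. Early-passage marrow stromal cells generally keep their character through routine retroviral transduction, and a pooled population averages out individual insertion effects. I can imagine a small stress-related shift, but nothing approaching several-fold, and the proenkephalin cells go through the same procedure anyway.

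So the obvious expectation holds. The empty-vector value should be low but measurable and about equal to the untreated value within each donor, with the proenkephalin cells several times above both.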